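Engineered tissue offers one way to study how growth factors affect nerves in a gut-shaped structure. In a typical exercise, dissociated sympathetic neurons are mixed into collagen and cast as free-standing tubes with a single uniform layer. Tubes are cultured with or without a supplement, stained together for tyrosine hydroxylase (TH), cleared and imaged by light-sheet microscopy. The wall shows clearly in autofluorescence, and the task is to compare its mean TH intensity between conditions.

The choice of region depends on how a specimen is built. Native intestine has an outer muscle coat that can come away almost invisibly, carrying the myenteric plexus with it. It also receives bright axon bundles from the mesentery, which an autofluorescence outline may enclose. For that tissue, one inspects a 3D surface, restricts measurement to wall containing both plexuses and cuts away the arriving bundles.

These tubes were cast as one layer and have no external nerve supply. There is no separate coat to lose, and any bright bundle grew from the neurons being studied, so it belongs in the measurement.

An ordinary outline is therefore appropriate. With condition labels hidden, trace the wall on autofluorescence at a fixed position, leaving out the lumen and visible tears. Apply that mask to the original TH channel and divide summed intensity by mask volume. Compare conditions using one value per tube.

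A higher mean can reflect more neuronal material or more enzyme within it. To conclude that the supplement increases fiber density, measure fiber length in the same region as well.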